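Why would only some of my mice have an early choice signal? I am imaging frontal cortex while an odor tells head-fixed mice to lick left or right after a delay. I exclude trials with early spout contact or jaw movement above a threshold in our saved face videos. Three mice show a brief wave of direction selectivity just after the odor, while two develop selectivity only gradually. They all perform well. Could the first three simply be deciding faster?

They could, but they might also shift their jaws slightly toward the correct spout. Your exclusion rule lets through anything below threshold, and cortex can reflect both producing and feeling that movement.

Go back to the videos of the trials you kept. Extract jaw position and luminance around each side of the mouth, taking the baseline before odor onset so that you do not subtract away an early twitch. Within each mouse, run cross-validated linear discriminant analysis to predict the instructed side during the odor and delay. Rerun it with permuted labels to establish chance. Also overlay the motion traces on neural selectivity, allowing for the calcium indicator's lag.

If the face gives away the side in just your three early mice, report their wave as possibly movement-related and rest your planning claims on the other two. That pattern would still be correlational. If the wave also occurs in a mouse whose video decodes at chance, a choice interpretation gains ground, though hidden tongue movements and muscle tension remain untested.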